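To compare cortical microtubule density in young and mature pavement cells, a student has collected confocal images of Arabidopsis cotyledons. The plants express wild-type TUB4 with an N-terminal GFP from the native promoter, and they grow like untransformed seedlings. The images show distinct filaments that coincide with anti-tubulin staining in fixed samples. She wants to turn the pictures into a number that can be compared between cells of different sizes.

Each pixel collects light from free GFP-tubulin and from GFP-tubulin built into polymer. The free pool contributes a smooth background, whereas labelled microtubules contribute narrow peaks. Peak counts therefore represent filaments provided that enough of the fusion is incorporated.

That condition fails in Arabidopsis roots, where wild-type GFP-TUB4 stays cytosolic and replacing Thr166 with alanine gives strong labelling. These images come from cotyledons, which are shoot tissue and incorporate the wild-type fusion well. She can use her existing plants and count in the usual way.

Suppose filaments cross a line at an average spacing d. A line of length L then meets about N = L/d of them. Rearranging gives density = 1/d = N/L, which removes the dependence on how much of the cell the line spans.

She should draw lines across cells by a consistent rule, count the intensity peaks, and divide by each length in micrometres. Unresolved bundles count as single filaments. She can then average within each seedling and compare the two stages.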